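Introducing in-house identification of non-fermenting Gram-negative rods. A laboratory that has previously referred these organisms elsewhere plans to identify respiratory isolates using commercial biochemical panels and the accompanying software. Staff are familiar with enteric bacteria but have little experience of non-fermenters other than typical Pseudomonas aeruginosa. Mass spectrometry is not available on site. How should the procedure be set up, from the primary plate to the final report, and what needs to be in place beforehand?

Use the panels for common non-fermenters, chiefly Pseudomonas aeruginosa, Stenotrophomonas maltophilia and the Acinetobacter baumannii complex, and keep referring the rest. Continue referring cystic fibrosis isolates other than typical P. aeruginosa, because panels often misidentify them.

Beforehand, check database coverage and write down acceptance and referral rules. Verify the system with about 30 or more known isolates, aiming for at least 90% agreement and investigating discrepancies. Previously referred isolates are ideal and double as a blind training set. Arrange control strains for each lot and shipment, proficiency testing, frozen storage and access to a biosafety cabinet.

If the software needs a separately entered oxidase result, try two manufacturers' products on the standard controls and several confirmed S. maltophilia, ideally ten. A product can pass the controls yet read this species as positive, and that entry alone can change the identification. How often this happens is uncertain, so choose the one that reads your isolates as negative while detecting the positive control. Keep any discordant isolate for checking new lots.

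Staff also need stop rules. Tiny, slow-growing coccobacilli or possible Burkholderia pseudomallei must stay off the panels and prompt a call to the reference laboratory. Clues to the latter include tropical travel, wrinkling colonies, and an oxidase-positive rod resistant to colistin and gentamicin but susceptible to amoxicillin-clavulanate.

At the bench, read blood, chocolate and MacConkey plates at 24 and 48 hours, and work up growth judged significant by quantity and the specimen Gram stain. Subculture one colony to blood agar, then record Gram stain, pigment and oxidase from overnight growth. An unchanged TSI butt supports a non-fermenter. Prepare the specified inoculum, commonly 0.5 McFarland, and streak a purity plate from it. Incubate as directed, for example 16 to 20 hours at 35°C for overnight panels, or 24 to 48 hours at about 29°C for API 20 NE. Staff used to enterics should expect weaker reactions and some second-day readings.

Accept a result only when the culture is pure, the score meets your verified threshold (often 85 to 90%), and morphology and susceptibility agree. A meropenem-susceptible S. maltophilia, for instance, needs rechecking. Check a suspect oxidase positive with the second product and retain it if both agree, as some S. maltophilia really are positive. Repeat doubtful results once, then report "non-fermenting Gram-negative rod, identification to follow" and refer, as you should any Burkholderia. Report complexes as complexes, with organism-specific breakpoints. Referring in parallel for the first two or three months will show which names you can trust.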